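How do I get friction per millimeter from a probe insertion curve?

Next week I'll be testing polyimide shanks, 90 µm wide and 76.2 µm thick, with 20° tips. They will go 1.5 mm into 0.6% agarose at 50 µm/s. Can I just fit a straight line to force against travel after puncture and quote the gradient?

These curves are produced as the probe cracks the gel, and the force follows the kind of crack it makes. A straight crack gives a nearly flat trace. A conical one gives a climbing force, up to about ten times higher, with less shank embedded. Your gradient therefore isn't automatically friction per millimeter, and travel isn't necessarily buried length.

Thickness is the main thing to change. At 76.2 µm, a 20° tip can produce either crack. Keep the angle and drop to 12.7–50.8 µm, staying toward the thicker end if buckling is a problem.

Different labs see different behavior, so verify yours. Run several insertions and retractions in unused gel, then video a set with DiI (2 mg/mL in ethanol). Believe the video only if its forces match the plain runs. It shows the shape of the crack without telling you what takes the load. Sharpen or thin any tip that makes cones. If retraction needs a decent pull, or the trace climbs without cones, try lubricant and shoot the video again.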